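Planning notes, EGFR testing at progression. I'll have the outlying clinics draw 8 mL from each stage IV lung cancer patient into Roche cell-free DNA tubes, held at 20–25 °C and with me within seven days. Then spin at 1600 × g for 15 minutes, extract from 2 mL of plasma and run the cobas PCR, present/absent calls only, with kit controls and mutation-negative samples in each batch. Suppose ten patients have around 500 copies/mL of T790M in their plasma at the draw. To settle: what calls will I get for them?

Let's start by counting molecules. At 500 copies/mL, our 2 mL of plasma holds about 1,000 T790M copies. If we allow roughly half to be lost in extraction and put about a quarter of the eluate into the relevant reaction, we still have over a hundred, so chance sampling won't leave us empty. The cobas plasma detection limit for T790M is roughly 100 copies/mL, which gives us about a fivefold margin.

Now we add the journey from the clinic. In ordinary EDTA blood, a week at room temperature would let white cells break down and flood the plasma with wild-type DNA, making a rare mutant harder to call. But these tubes are made to stabilise the cells and preserve cell-free DNA, and seven days at 20–25 °C is within their intended use. We would need to lose around 80% of the target just to reach the detection limit, and nothing in those conditions suggests a loss of that size.

Next we look at the single spin. At 1600 × g we may leave a few cells and some debris that a second spin would remove, adding a little wild-type DNA. That would matter more if we were measuring allele fractions or total cell-free DNA. Here we are asking a mutation-specific PCR for a yes or no, and the mutant copies stay in the plasma. As long as we pipette clear of the buffy coat, the extra background should be far too small to hide them.

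So we should expect all ten patients to be called T790M detected, given valid run controls, and the collection and testing plan can go ahead as written.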